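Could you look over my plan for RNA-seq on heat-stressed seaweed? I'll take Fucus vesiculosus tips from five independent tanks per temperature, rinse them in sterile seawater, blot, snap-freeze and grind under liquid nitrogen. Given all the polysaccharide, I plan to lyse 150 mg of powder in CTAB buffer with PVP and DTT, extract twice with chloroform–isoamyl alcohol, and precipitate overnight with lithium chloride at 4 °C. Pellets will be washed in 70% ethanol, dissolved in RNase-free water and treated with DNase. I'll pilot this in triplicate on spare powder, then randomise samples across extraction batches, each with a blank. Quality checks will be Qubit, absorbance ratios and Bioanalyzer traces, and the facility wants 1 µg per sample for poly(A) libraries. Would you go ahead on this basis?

Our RNA starts inside tissue rich in alginate, fucoidan and phlorotannins, so the first danger comes when the cells break. Oxidised phenolics can bind RNA and carry it into the interphase, while nucleases can degrade it. Snap-freezing and grinding under liquid nitrogen hold both processes back, and then PVP binds phenolics while DTT limits oxidation. A brief rinse and blot also leave little time for the heat response to fade.

Next, RNA could be lost with the detergent, because CTAB precipitates nucleic acids at low salt. Standard CTAB extraction buffer contains enough salt to keep them dissolved, so they should remain in the aqueous phase through both chloroform extractions. Some acidic polysaccharide will travel with them, but lithium chloride precipitates RNA much more selectively than alcohol does. The ethanol wash comes after we have discarded most of the remaining polysaccharide with the supernatant.

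What does lithium chloride leave behind? It recovers small RNAs poorly, but we want messenger RNAs, which precipitate well overnight. It is also less efficient with dilute samples. However, we need only about 7 µg per gram of powder to supply 1 µg, which seems attainable, and the pilot will measure that directly. The wash removes residual lithium, and DNase deals with carried-over DNA.

At the measurement stage, residual phenolics could inflate absorbance, but Qubit gives us a more selective concentration, while the ratios and traces flag contamination and degradation. Plastid ribosomal peaks may lower the automated integrity score, which we can recognise from the traces. Bacteria on the fronds will contribute some RNA, but poly(A) selection removes most of it, along with most organellar transcripts, while retaining the nuclear messages we want.

I would go ahead as planned. I am fairly confident that the chemistry suits this seaweed, and the main remaining risks, low yield and contaminant carryover, are ones the pilot should reveal before we commit the experimental samples.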